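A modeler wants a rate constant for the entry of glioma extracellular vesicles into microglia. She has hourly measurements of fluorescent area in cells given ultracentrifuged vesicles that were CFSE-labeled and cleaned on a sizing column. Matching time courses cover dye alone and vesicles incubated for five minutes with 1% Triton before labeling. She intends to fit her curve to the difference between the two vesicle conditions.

CFSE marks protein amines and the column selects large objects, so both vesicles and aggregates can contribute. Assuming roughly additive signals, write the untreated measurement as U = B + V + A, for dye-only background, vesicles, and aggregates.

After detergent, T = B + sV + A′, where s is the surviving fraction of vesicle signal and A′ includes any newly formed aggregates. Therefore U − T = (1 − s)V + A − A′.

This reduces to V if lysis is complete and the aggregate signal is unchanged. Brief treatment guarantees neither, and the difference can approach zero despite real uptake. A small B constrains neither s nor A′.

Before fitting, dose equal volumes from equal inputs and calculate R = 100 × (T − B) / (U − B) across independent preparations. Images cannot separate sV from A′, so examine both eluates by particle counting, fluorescence, and electron microscopy. Bilayers after treatment imply incomplete lysis, so pilot more detergent and time. Fluorescent particles without bilayers suggest aggregates, so try a density gradient. Recheck either unvalidated remedy. While R remains high, fit U − B and call it accumulation of CFSE-labeled material.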